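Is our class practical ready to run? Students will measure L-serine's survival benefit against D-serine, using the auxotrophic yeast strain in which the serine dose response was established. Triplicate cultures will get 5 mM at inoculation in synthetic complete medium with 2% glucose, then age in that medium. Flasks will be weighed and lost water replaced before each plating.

Evaporation often distorts colony counts in long experiments, but your weighing takes care of it.

I would also look at any baseline made from a supposedly inactive analogue, because its own activity gets deducted from the answer. Something similar happens in Chlamydia-infected cells, where refreshing the control's medium partly lowers the histone marks that a drug is meant to lower. For your result to shrink this way, D-serine would have to prolong survival. It does so at 10–30 mM, even though it cannot stand in for L-serine as a nutrient.

At 5 mM, in your strain and medium, it matches untreated cultures, while L-serine still extends lifespan. Run the practical as written, and have students report the difference in mean lifespan with a confidence interval.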